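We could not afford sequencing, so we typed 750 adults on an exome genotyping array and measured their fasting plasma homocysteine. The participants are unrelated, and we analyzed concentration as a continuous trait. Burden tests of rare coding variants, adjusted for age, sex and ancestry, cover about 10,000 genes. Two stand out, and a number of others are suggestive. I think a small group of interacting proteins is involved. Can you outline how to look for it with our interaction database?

Although you used an array and a continuous outcome, you have what a small sequencing study would have: a useful gene ranking with too little power for many discoveries. HotNet2 can pick out the connected genes near the top. The main decision is how many to offer it, since genes given no heat seldom receive enough from their neighbors to appear.

Start by ordering your m tests by increasing p-value. For rank i, compute q(i) = min[m × p(j)/j] over all j ≥ i. Then set aside genes missing from your interaction network.

From the remainder, choose everything with q below 0.5. If you end up with fewer than 20, simply choose the first 20 in p-value order. I expect this to happen, and poor q-values at the bottom of that list are no reason to abandon the analysis. Give each chosen gene a heat of −log p, leaving the rest of the network at zero.

The familiar q < 0.05 would exclude the suggestive genes you hope to find, and the software may reject so short an input. A generous 50 or 100 admits enough chance connections that most of your answer could be noise. Nor would I look for an elbow in the local false discovery rate, as it can land far too early or far too late.

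The run returns four sets of results, one per edge threshold δ. Publish all four and identify the genes they share, because there is no agreed way to pick a winner. Examine the evidence for each member, and describe your two leading genes separately if they lack partners.

This rule comes from simulated case-control exomes, and 20 is not a proven optimum. Check it on your array by permuting covariate-adjusted homocysteine values and repeating every stage, choosing the shortlist afresh each time. If the causal genes do not interact, you will gain little.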